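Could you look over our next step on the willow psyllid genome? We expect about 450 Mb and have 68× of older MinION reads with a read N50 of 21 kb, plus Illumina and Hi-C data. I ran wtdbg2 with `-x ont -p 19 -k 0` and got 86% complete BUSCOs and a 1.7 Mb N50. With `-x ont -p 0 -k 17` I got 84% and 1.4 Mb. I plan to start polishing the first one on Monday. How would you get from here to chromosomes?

Hold on to the second run. Your first used homopolymer-compressed seeds and your second used ordinary ones, and these can reconstruct different parts of a genome. Together they may give more genes and longer contigs than either alone.

1. Most importantly, open both BUSCO full tables, produced with identical settings, and count the genes complete only in the 84% run. That count over the number searched is roughly the most you could gain.

2. Align the drafts and look for contigs that bridge breaks.

3. If you find extra genes or bridges, run quickmerge with the 86% draft as query and `-ml 10000 -l 1400000`. Some genes will not transfer.

4. Score all three at the same polishing stage, alongside a Flye assembly, as this approach has had little testing. Take the merge only if completeness and contiguity both rise while size and duplication stay reasonable. False joins also lift N50.

5. Run Racon three times and Pilon three times, then purge haplotigs using your own depth histogram.

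6. Check the content against Illumina k-mers, scaffold, and fix misjoins on the Hi-C map.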